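When you cut out one function, what else goes with it? Plant biologists trim the secretion signal from a fungal protein before testing whether an immune receptor recognises it. A long trim can erase a real response, possibly by taking residues needed for stability or recognition. Any deletion may remove something that the test quietly relies on.

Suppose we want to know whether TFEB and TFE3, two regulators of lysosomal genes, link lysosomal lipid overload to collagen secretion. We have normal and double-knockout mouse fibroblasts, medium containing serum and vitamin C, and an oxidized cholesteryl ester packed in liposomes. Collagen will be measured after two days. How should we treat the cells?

Here too, the deletion could reach beyond its target. The trimmed protein must survive to be recognised, and the lipid must be swallowed to have its effect. If the knockouts swallow less, their silence would be mistaken for a broken link to collagen.

These double knockouts can indeed accumulate less from their medium even when fed, probably because they drink less of it. Laboratories disagree, so check your own lines. Try several doses and times, going higher for the knockout. Wash the cells, measure cholesterol per milligram of protein, and subtract the value for vehicle liposomes. Then compare collagen at doses that put equal amounts inside both lines, keeping an equal-dose pair alongside.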